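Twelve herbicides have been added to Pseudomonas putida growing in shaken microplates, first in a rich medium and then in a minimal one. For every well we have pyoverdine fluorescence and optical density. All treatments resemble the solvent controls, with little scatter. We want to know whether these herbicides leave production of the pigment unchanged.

Let S be blank-corrected fluorescence divided by density. As a simplified model, suppose cells could produce P, but the vessel's oxygen supply imposes a ceiling C. Controls give S = min(P, C). If a herbicide leaves a fraction f of P, the treated-to-control ratio is

R = min(fP, C) / min(P, C).

Whenever C ≤ fP, R equals 1 despite inhibition. Replication merely measures that 1 more precisely, and another medium may face a ceiling too. Recovering f requires raising C.

Therefore, retest every herbicide in flasks filled to one-tenth of their volume at about 180 rpm, using its highest screened dose that preserves growth. Run otherwise matched plates, with solvent controls and at least three biological replicates per format. Sample comparable growth phases, subtract compound-only blanks, and estimate each format's R with a confidence interval.

Higher control S in flasks suggests that plates were limiting. Claim no substantial effect under these conditions only if both intervals exclude meaningful change.

The evidence covers one P. aeruginosa strain, and oxygen's role is unproven. Test it by varying fill volume in identical flasks.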